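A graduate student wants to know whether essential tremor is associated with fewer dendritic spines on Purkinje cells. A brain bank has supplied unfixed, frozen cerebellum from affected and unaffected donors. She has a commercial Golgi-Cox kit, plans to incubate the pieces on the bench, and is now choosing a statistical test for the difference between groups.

**1. What must she settle before choosing a test?**

She must settle the staining temperature. Unfixed brain digests itself after thawing, and bench incubation could hide roughly three quarters of the neurons she would otherwise see, along with many spines. A group difference might then reflect unequal decay, while a real difference might disappear.

**2. How should she obtain usable counts?**

She should trim barely thawed tissue to 3 mm and immerse it promptly in chilled kit solution. All jars stay sealed in ice water, in darkness, for 30 days, with fresh, chilled solution on days 1, 8, 15, 22 and 28. After three days in 30% sucrose, she cuts 100 µm cryosections and counts spines per 100 µm of dendrite, matching region and depth across donors.

**3. How far can her conclusion extend?**

It applies best to proximal dendrites, because cold can leave distal ones unfilled. Evidence for cold staining is still limited, so she should check it by staining adjacent pieces from one donor on ice and on the bench.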